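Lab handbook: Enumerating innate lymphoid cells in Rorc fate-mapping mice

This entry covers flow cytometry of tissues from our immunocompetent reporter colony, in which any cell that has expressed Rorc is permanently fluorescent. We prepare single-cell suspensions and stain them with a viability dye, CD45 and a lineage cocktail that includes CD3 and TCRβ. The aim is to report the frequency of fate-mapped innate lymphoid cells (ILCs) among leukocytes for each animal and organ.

Remove CD5-positive cells before calling this population ILCs. Even after CD3 and TCRβ exclusion, apparent T cells can fill roughly 40–80% of the reporter-positive gate, inflating the count about twofold to fivefold.

1. Add CD5 to the stain, preferably in its own channel. αβ T cells carry the reporter, vastly outnumber ILCs and can downregulate CD3 and their receptor together. CD5 stays high on these cells, and a separate channel resolves dim events better than a shared dump.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells. Treat this gate as provisional, however compact or reproducible it looks. CD90 and CD127 cannot clean it because both cell types express them.
3. Display CD5 and keep the negative cells. Place the boundary using a fluorescence-minus-one control, which shows background, and the sample's own T cells, which show true staining.
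4. Record the CD5-positive fraction, f, for every animal and tissue. Calculate corrected frequency = apparent frequency × (1 − f). Never borrow a value, because the range above rests on limited evidence and depends on tissue and panel.
5. Check identity by sorting both fractions for Trac and Trdc quantitative PCR alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant transcripts support T cell identity, although they do not prove receptor rearrangement. Retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells.
6. Stain RORγt if you need current ILC3s, since the reporter also marks former expressers.
7. Include the CD5 plot in your report so that readers can judge purity. If CD5 was omitted, stain new samples, or name the population by its markers and state that it may contain many T cells.

Validate this exclusion before applying it to small intestine, other ILC groups or human samples, where some ILCs express CD5.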